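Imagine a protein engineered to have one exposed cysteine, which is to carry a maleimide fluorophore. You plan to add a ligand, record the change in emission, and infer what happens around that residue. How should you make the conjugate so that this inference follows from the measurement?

Most people would try TCEP, then excess dye overnight. But total fluorescence sums cysteine-bound and amine-bound dye, and both can report binding. You need the first without the second.

The first requires free thiol, yet disulfide dimers can withstand TCEP. The obstacle may be the reaction conditions or the dimer itself. Therefore start with 10 mM DTT, desalt thoroughly, and confirm monomer on a nonreducing gel.

The second accumulates overnight even without cysteine. Therefore label immediately after desalting, using fivefold dye for two hours.

Brightness cannot separate the two, so accept the conjugate only when peptide mapping finds dye on cysteine alone.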